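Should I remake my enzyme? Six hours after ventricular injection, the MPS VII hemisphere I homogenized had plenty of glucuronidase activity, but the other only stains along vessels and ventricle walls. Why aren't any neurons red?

No, keep your enzyme. It is active in both the homogenate and the sections, and six hours is probably just too early. Enzyme in the CSF reaches the ventricle lining and perivascular spaces first, and a tetramer of roughly 300 kDa moves slowly from there into tissue. A homogenate counts all of that activity, whether or not any is inside neurons, so your two results agree.

Repeat the same dose with the same lot and collect two or three mice each at 24, 48 and 72 hours and one week, with a vehicle control. Glucuronidase lasts for days in lysosomes, so waiting costs little signal. If you can afford only one point, I would choose 48 to 72 hours. Always stain the same side relative to the injection, since the injected hemisphere often gets more.

The next possibility is that the stain is missing small amounts. You can check this now by running a wild-type section beside your spare slides. If its neurons are also pale, shorten fixation, make the hexazotized pararosaniline fresh, check that the final solution is near pH 5.2 and extend the incubation to overnight at 37 °C. Include an untreated mutant section to judge background.

The third is poor mannose 6-phosphate content, which limits neuronal uptake without affecting activity. While the mice are waiting, put the enzyme on MPS VII fibroblasts for about four hours with and without 5 mM mannose 6-phosphate, then wash and assay the cells. Good uptake that is largely blocked by the competitor clears your preparation. Weak uptake is the result that would justify remaking it, ideally from the secreted fraction of a mammalian line such as CHO.

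If both checks pass and neurons are still blank at a week, penetration is the likely limit, so move to repeated doses or a slow infusion. A direct injection of about 1 µl into the hippocampus will show whether neurons take up your enzyme when it reaches them.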